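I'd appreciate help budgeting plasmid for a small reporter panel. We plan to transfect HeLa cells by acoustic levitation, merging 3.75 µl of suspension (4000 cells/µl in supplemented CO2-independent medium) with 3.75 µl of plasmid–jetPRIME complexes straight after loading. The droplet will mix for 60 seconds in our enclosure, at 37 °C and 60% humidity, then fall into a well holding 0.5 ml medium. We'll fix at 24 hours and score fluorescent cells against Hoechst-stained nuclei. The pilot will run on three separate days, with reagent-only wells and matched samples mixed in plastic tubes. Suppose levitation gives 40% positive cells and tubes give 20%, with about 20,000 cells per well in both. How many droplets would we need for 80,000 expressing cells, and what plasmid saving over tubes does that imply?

Each droplet starts with 3.75 µl × 4000 cells/µl, or 15,000 cells, so about 20,000 a day later is plausible after some loss and division. Turning the positive fractions into a plasmid saving requires equal DNA input and comparable cell recovery. Matched mixtures provide the first, and the supposed counts provide the second.

One difference that would not cancel is evaporation, since the droplet is more exposed than liquid in a tube. A 7.5 µl droplet has a radius of about 1.2 mm. At 37 °C and 60% humidity it cools towards 30 °C and should lose roughly 0.1–0.3 µl in a minute, allowing for acoustic streaming. Solutes therefore concentrate by only a few percent before a nearly 70-fold dilution in the well. Appreciable osmotic stress would probably require a loss of tens of percent, and evaporation does not change the mass of plasmid delivered.

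Another difference is that tubes and transfer tips can retain cells and complexes. Similar final counts argue against a large difference in cell loss. Any DNA left on plastic is a real cost of the tube method, so it belongs in the comparison. It could affect the explanation for the advantage, but the saving would stand.

Levitation therefore yields 20,000 × 0.40 = 8,000 expressing cells per droplet, and 80,000 requires 10 droplets, each in its own well. Tubes yield 4,000 per sample and require 20 samples. That is 37.5 µl of complexes against 75 µl, a 50% saving in plasmid and jetPRIME over the matched tube protocol. If each portion contains d µg of plasmid, the budget is 10d µg rather than 20d µg for each construct needing that yield, plus controls and pipetting excess.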